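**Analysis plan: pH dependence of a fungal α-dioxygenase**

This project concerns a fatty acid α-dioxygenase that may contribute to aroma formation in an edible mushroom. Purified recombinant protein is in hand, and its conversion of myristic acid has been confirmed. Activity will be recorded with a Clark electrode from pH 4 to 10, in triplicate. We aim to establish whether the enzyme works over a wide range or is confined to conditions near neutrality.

**Rationale.** The primary profile will come from individual buffers. Related enzymes can lose most of their activity in phosphate or certain sulfonate Good's buffers. A universal mixture would expose every sample to any inhibitory ingredient, and pH-dependent inhibition could create the very narrowness we are testing for. Expressing rates relative to the peak would not reliably correct this.

**Solutions.** Assays will contain 0.1 M buffer, diluted from 0.2 M stocks adjusted at 25 °C. Each 100 mL of stock will contain 1.64 g anhydrous sodium acetate (pH 4–6, HCl), 2.42 g Tris base (pH 7–9, HCl) or 1.50 g glycine (pH 9–10, NaOH).

**Outcome.** We will measure initial oxygen consumption per milligram of protein at 25 °C, with 2 mM myristic acid and 1% (v/v) Triton X-100. Tris at pH 7 will serve as the reference condition.

**Buffer comparisons.** Tris and glycine will be compared directly at pH 9. Phosphate, PIPES, HEPES, MOPS, MES and TAPS will be excluded initially. Any additional buffer must first be titrated into the reference condition with pH and ionic strength matched. A concentration-dependent loss exceeding replicate scatter will disqualify it.

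**Quality control.** We will record pH before and after every reaction. Capacity will be calculated as 2.3 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). Acetate at pH 6 and Tris at pH 7 provide only about 12 and 17 mM per pH unit, but this should suffice for roughly 0.25 mM dissolved oxygen.

**Interpretation.** Buffers will be graphed as distinct series and never pooled at overlaps. We will claim a narrow optimum only after reproducing it in a second accepted buffer. Low activity in acid may partly reflect substrate solubility. Existing evidence concerns few enzymes, so conclusions about inhibition will rest on our own comparisons.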